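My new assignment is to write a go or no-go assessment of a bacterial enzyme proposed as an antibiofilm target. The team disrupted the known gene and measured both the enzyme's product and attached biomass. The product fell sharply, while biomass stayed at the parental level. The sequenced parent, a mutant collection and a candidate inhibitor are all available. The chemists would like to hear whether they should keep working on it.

What have we actually learned? We know this gene supplies much of the product. We do not know what happens when a compound blocks its relatives too. A weakly active paralog might run biofilm formation without visibly affecting the total, so a no-go would be premature.

I need an inventory first, built from protein similarity and including unrelated families that make the same product. Then I need one mutant per copy, matched for passage and phase, with product and biofilm read separately. Filtering on low product could throw out the very mutant that matters, so everything goes into the biofilm assay. Should the singles all look normal, I will ask for a combined mutant.

Next I will run each strain with and without inhibitor, once it is verified against each isoform and dosed to spare growth. I am looking for a mutant that matches the treated parent and responds no further, with room left in the assay to fall. Labs have not seen this pattern consistently, so I will check any assignment by complementation before advising the chemists.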